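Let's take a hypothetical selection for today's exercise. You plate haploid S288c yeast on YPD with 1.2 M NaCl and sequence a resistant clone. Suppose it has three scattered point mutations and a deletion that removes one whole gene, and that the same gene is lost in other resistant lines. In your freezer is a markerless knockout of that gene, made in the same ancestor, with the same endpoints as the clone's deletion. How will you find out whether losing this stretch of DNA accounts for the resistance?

You probably want to plate the knockout, so let's ask when that goes wrong. It goes wrong when the knockout stands in for a different mutation that it fails to mimic. PMR1 is the example to remember. In this background, evolved start-loss and missense alleles give resistance on high NaCl, and deleting the gene gives sensitivity. With alleles like those, you have to rebuild what evolution made.

Now look at our freezer strain. It has the same ancestor, the same endpoints and no marker. At this locus it is the evolved allele, base for base. Neither version keeps any sequence that the other lacks, and any effect on the gene next door is shared. Your reconstruction already exists.

So carry on in the ordinary way. First, streak out the ancestor, the knockout and the evolved clone, and grow a few independent cultures of each. Second, adjust them to equal density and make tenfold serial dilutions. Third, spot all three strains side by side on plain YPD and on YPD with 1.2 M NaCl. The plain plate tells you about loading and general health, and the salt plate asks the question that your selection asked. Fourth, incubate them together and photograph them at the same time.

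Then compare the knockout with the evolved clone. If it falls short, those three point mutations deserve attention. You could backcross the clone, see whether resistance segregates mostly 2:2, and sequence separate, evenly mixed pools of at least 18 resistant and 18 sensitive spore clones. A single causal variant, with anything tightly linked, should be in nearly all reads from the resistant pool and almost none from the other, while unlinked passengers sit near half.

If the knockout matches the clone, you conclude that the deletion is sufficient. There is nothing new to build for this test, so thaw the knockout and pour the plates.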